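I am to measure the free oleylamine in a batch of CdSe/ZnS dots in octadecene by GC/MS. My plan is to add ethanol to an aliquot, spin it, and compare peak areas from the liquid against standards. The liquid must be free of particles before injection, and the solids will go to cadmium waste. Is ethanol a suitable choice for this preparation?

Precipitating dots and making them stick to a surface are different things. Judged visually, the agglomerates formed in ethanol don't adhere to flat slides, though their behavior in a packed bed is unknown. That would matter if I needed to hold dots on silanized beads, where I would load with methanol and confirm capture on a small column. Here I only want the liquid, and spinning removes agglomerates whether they are sticky or not. I will add ethanol, centrifuge, and analyze the clear supernatant as planned.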